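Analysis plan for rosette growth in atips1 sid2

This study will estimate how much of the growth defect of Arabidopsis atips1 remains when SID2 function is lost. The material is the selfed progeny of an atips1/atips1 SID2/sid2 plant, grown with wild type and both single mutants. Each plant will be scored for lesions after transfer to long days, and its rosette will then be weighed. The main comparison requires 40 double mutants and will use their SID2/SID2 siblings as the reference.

Plants will be assigned to groups by PCR genotype. Absence of lesions cannot identify double mutants, because the normally recessive sid2 allele can prevent atips1 lesions in one copy. A lesion-free group would be about two thirds heterozygous, and any growth difference between the two suppressed genotypes would bias the estimate.

Double mutants are expected at p = 0.25. Requiring Np − 2√(Np(1−p)) ≥ 40 gives 211 plants for about 97.5% confidence, and sowing will be increased to cover germination losses. Controls will share the family's light, day length and transfer age.

Because evidence for dominant suppression is confined to one allele combination, we will verify it before analysing weights. We will tabulate lesion frequency by genotype and test the lesioned and clean totals against 1:3 and 3:1. Clean heterozygotes will count as suppressed provided that the atips1 controls form lesions reliably.

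We will then report mean weight with confidence intervals for each genotype and compare double mutants with their SID2/SID2 siblings and the controls. Heterozygotes will remain a separate group, since dominance for lesions does not establish dominance for growth.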